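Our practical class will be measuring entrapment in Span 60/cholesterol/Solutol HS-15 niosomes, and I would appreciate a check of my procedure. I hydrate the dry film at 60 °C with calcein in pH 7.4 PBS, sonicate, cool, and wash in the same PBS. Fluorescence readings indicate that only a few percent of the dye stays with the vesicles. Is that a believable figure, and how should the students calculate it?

Readings like yours arise when a swelling film closes around some of the dye solution. The vesicles enclose only a small share of the liquid, so a few percent is reasonable.

Heating becomes a concern when finished niosomes of this composition must draw in doxorubicin using an ammonium sulfate gradient. Warmth apparently discharges that gradient, and room temperature with pH 9 Tris outside works better. Your calcein is present as the vesicles form, with the same PBS on either side, so there is no loading gradient to lose. Alkaline buffer would not drive this anionic dye inward either.

Continue hydrating at 60 °C, which helps Span 60 form bilayers. After sizing and cooling, have students reserve some suspension, wash a known volume free of outside dye, and restore it to that volume. They should disrupt both samples identically, dilute until calcein no longer quenches itself, and read against matching standards with an empty-vesicle blank. Percent entrapment is 100 times the washed concentration divided by the unwashed concentration.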